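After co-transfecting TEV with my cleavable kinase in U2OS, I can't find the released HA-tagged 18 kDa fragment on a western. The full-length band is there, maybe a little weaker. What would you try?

I'd first repeat it with MG132 and a blot set up for small proteins. Released fragments are often short-lived, and a slightly weaker full-length band could mean partial cleavage with loss of the product.

1. The fragment may be degraded. Add 10 µM MG132 for the last 4 to 6 h and lyse directly in hot SDS buffer, which also recovers insoluble material. If it is the C-terminal piece, check its new first residue, since serine is usually safer than glycine or a bulky or charged residue. Changing that residue can slow cleavage, though, even to one tolerated in vitro, such as methionine.
2. It may be lost during blotting. Use a 15% or Tris-tricine gel, keep the dye front on, and transfer to 0.2 µm PVDF in 20% methanol for about 45 min at 100 V. A second membrane behind the first reveals blow-through.
3. Cleavage may be poor. A site right beside a folded domain can stay mostly uncut in cells even overnight. Confirm TEV activity on a known substrate, check that it shares a compartment with the kinase, and try threefold more TEV plasmid than kinase plasmid.

The quickest way to separate these is to treat some detergent lysate or HA immunoprecipitate with recombinant TEV and run it alongside. An 18 kDa band there clears the blot and points to degradation or poor cutting in cells. An antibody to the other fragment then tells you which.

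If cutting in cells is poor, even if recombinant TEV works, try glycine after the cut followed by a charged spacer of about ten residues, such as a FLAG tag, to improve access. Failing that, add flexible linkers around the site or move it.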